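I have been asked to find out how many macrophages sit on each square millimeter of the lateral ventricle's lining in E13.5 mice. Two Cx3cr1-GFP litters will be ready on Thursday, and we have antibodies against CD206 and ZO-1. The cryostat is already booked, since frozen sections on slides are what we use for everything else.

I should cancel that booking. Nothing surrounds these cells, so even on slide-mounted cryosections they come loose, lowering the count and appearing to float. They need support before staining. I'll embed the brains in agarose with the ventricles closed, cut 500 µm vibratome slices, and immediately embed each slice again by dripping agarose onto it. That second embedding matters most because it covers the lining I have just exposed. Then I'll stain through the gel and image away from the cut faces. Validation is limited, so I'll compare GFP cell positions before and after staining.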